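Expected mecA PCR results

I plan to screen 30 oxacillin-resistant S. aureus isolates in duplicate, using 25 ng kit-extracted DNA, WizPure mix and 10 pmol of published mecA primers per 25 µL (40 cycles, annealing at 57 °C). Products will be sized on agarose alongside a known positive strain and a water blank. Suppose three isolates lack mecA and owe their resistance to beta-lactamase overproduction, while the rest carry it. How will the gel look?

Your 25 ng of DNA represents roughly eight million S. aureus genomes, and 10 pmol of primer in 25 µL gives a standard 0.4 µM. A single-copy gene should therefore amplify strongly well before cycle 40. Beta-lactamase overproduction involves blaZ, which provides no target for mecA primers, so resistance by that route will not generate the product.

One thing to consider is whether 40 cycles could amplify unrelated DNA in the three negative isolates. To mislead you, the primers would have to bind in opposing orientations, extend efficiently and give a product almost the same size as the real one. With established mecA primers annealing at 57 °C, that is unlikely. Any mispriming would more probably give faint bands at other sizes, readily distinguished from your positive control.

Carryover from positive samples or earlier PCRs could give a correctly sized band, and 40 cycles would detect very little of it. However, contaminated reagents should also show in the water blank, while sporadic transfer during setup would usually make duplicates disagree. Nothing you describe gives a particular reason to expect either.

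You should see 27 isolates with a strong band in both duplicates, level with the positive control at the size specified for your primers. The three beta-lactamase overproducers should have no band at that position, like the water blank, giving 54 positive and six negative sample lanes. Faint primer-dimer may appear near the bottom, especially in the negatives. The positive bands should be broadly similar in brightness because the reactions will have plateaued. The gel will identify those three isolates as mecA-negative, although it will not itself show why they are resistant.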